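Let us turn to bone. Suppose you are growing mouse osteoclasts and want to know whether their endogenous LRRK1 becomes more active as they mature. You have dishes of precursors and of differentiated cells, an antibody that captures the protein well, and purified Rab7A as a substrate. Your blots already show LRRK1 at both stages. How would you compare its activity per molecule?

Most people would borrow the LRRK2 protocol and lyse in 1% Triton X-100. They would see a healthy LRRK1 band on the beads and trust the assay. Yet LRRK1 prepared in Triton has low activity even when recovery is normal, so both stages could look misleadingly quiet.

Instead, lyse in 0.3% CHAPS. Digitonin at 1% also keeps activity closer to that of recombinant enzyme, but it costs more. Capture the kinase, wash without Triton, and incubate with Rab7A, ATP and magnesium. Divide phospho-Ser72 Rab7A by total Rab7A, then by the LRRK1 signal.

Support for this choice is slim and comes from overexpressed protein in human cells. For your osteoclasts, first lyse matched dishes in Triton and CHAPS, and assay them beside recombinant LRRK1.

Now suppose you only wanted to blot the phospho-Rab7A already inside those cells. Triton would suit you well, since the milder detergents extract roughly half as much Rab7A. Decide what you are measuring, and then pick the detergent.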